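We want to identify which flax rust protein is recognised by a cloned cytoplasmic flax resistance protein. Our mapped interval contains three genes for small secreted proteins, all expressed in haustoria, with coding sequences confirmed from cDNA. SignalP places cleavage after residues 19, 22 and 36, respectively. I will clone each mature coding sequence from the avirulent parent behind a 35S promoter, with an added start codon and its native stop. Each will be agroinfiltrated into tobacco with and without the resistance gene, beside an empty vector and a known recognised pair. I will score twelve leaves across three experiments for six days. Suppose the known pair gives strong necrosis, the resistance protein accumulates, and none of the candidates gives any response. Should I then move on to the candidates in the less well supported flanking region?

Strong necrosis from the known pair would tell you that the leaves and infiltrations were working, and twelve leaves over six days make a missed strong response unlikely. The cDNA sequences rule out mistaken splicing predictions. Leaving off the signal peptides is sensible too, since it puts the candidates in the same compartment as the resistance protein. That protein might lack a partner in tobacco, but flanking candidates would then fail as well, so this gives you no reason to move.

None of your controls, however, shows that the three constructs make the proteins the rust delivers. Their starting points come from a prediction, and SignalP is better at recognising a signal peptide than at locating its exact end. Cleavage after 19 or 22 residues is typical. Cleavage after 36 is possible, but unusually late. If that protein is really cut near residue 20, your construct removes about sixteen residues of the mature sequence.

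In a small effector, that stretch could hold part of the recognition surface or a residue needed for folding. The shortened protein might be invisible to the receptor or simply degraded, and with native stops you have no tag to reveal its absence. You would see exactly the result you describe, with every control behaving, and then search the flanks having already discarded the right gene.

I cannot say that truncation is more likely than every other explanation. But your mapping favours this interval, and a few more constructs cost much less than a search through a weaker one.

Stay with these genes for another round. Reclone the third from around residue 20, just beyond its hydrophobic core, and test it with and without the resistance gene. Alongside it, blot C-terminally tagged versions of all three for accumulation, keeping untagged versions for scoring in case the tag blocks recognition. If they accumulate and the longer form is also silent, the flanking region becomes the better bet.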